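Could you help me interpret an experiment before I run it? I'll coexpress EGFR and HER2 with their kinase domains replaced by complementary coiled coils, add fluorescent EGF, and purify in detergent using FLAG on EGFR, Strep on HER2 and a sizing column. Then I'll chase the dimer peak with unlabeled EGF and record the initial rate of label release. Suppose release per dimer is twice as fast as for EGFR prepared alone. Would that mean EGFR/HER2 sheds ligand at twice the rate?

Most people would first confirm a symmetrical peak with both receptors on a gel, then assign the rate to EGFR/HER2. A mixture can pass both checks. Even with coiled coils, two affinity steps and gel filtration, EGFR homodimers can account for about half the dimer particles seen by cryo-EM in EGF-bound, kinase-deleted material. Any in your cuvette will release label too. Particle counts need not match solution proportions, so measure your own pool.

1. Take an aliquot of the fractions you will assay. Pass half over excess resin that captures only HER2 and half over blank resin, then blot the unbound material for both receptors.

2. Confirm that HER2 is fully removed. If EGFR disappears with it but passes through the blank, little separate homodimer is present. If substantial EGFR remains, use gel filtration to tell homodimer from free receptor. Either could also come from heterodimer dissociating during capture.

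3. Measure the EGFR:HER2 molar ratio, R, in the untouched pool by quantitative mass spectrometry. If only the two dimers are present, the heterodimer fraction is f = 2/(R + 1).

4. Measure initial release from EGFR homodimers with the same detergent, temperature, ligand loading and chase.

5. If the species contribute independently, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f, expressing every rate as EGF released per dimer per second. If R were 3, f would be 0.5, and your twofold difference would really be threefold.

For a cleaner pool, the first thing to try is replacing EGFR's dimerization arm, residues 266–281 counting the signal peptide, with a glycine–serine linker. In pull-downs this strongly reduces EGFR self-association while sparing HER2 binding. Repeat the composition measurements on that new material.

Report the twofold figure as a property of the preparation, and assign a rate to EGFR/HER2 once you have excluded or subtracted the homodimer.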